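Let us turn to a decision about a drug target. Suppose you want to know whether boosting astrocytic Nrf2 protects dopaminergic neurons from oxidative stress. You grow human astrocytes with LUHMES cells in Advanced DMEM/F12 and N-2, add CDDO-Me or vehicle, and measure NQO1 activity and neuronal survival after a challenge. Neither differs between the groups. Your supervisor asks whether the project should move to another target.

You cannot tell yet, because your controls may already have Nrf2 fully activated. That medium can raise it without neurons, cAMP or GDNF, leaving Keap1-directed drugs roughly no effect. More wells won't help.

Compare astrocytes alone in maintenance medium, your medium and Neurobasal/B-27, with and without activator. If your medium raises vehicle NQO1 and erases induction, change the base. Evidence for alternatives is slim, so confirm differentiation and induction in co-culture, and only then retest survival. The medium might also inflate baseline protection, although that remains untested.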